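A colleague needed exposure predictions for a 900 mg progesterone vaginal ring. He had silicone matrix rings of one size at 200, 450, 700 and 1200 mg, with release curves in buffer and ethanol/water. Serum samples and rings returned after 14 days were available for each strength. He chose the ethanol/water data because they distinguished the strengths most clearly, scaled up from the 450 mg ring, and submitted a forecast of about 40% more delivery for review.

Assay the returned rings before accepting this forecast, and calibrate each strength separately against the mass it actually lost. The calculation assumes that the silicone controls delivery. Progesterone is poorly soluble, however, and can apparently saturate the 0.5–0.75 mL of vaginal fluid despite ongoing absorption. Beyond that threshold, doubling the loading adds almost nothing, however well ethanol/water separates the rings.

Begin the revision with the unused buffer curves. Overlap is a warning, especially if worn rings retain most of their drug and lose far less than in the sink test. If the 450 mg ring behaves that way, provisionally assign its released mass to the 900 mg ring. Confirm with a second worn strength, since a closed vessel may saturate when the body does not. Keep ethanol/water for discriminating batches.

Next, fit each sink profile to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where P0 is the burst, A is the fast pool, and B = loading − P0 − A. Identifying the burst requires samples within the first eight hours.

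Leave those amounts unchanged, replace the rates with α/(1 + γ) and β/(1 + γ), and find the γ that reproduces mean loss on day 14. Obtain four values, because a common factor would carry the sink test's separation into the predictions. Fit γ against loading, perhaps with a quadratic, interpolate to 900 mg, and apply it to that ring's measured sink curve. Do not extrapolate.

Then use the slowed release rate as input to a population pharmacokinetic model, with separate absorption rates for burst and sustained release and log-normal variability on γ. Fit serum concentrations and individual ring losses jointly.

Finally, withhold the 700 mg strength, refit, and aim to predict its area under the curve and peak within 10%. This approach rests on one product, with saturation inferred, and its peak predictions deserve particular scrutiny.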